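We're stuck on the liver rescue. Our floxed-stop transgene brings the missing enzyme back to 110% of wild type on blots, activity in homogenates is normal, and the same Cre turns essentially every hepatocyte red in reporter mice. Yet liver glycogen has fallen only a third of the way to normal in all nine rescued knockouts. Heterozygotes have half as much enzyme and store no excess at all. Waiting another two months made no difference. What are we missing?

My best bet is mosaic expression. A third of hepatocytes making roughly threefold normal enzyme would give normal homogenates while the rest keep storing glycogen. Heterozygotes have enough in every cell. Your reporter only proves recombination at its own locus, and your transgene may recombine poorly or be patchily silenced.

Stain adjacent sections for enzyme and glycogen (PAS, with a diastase control), using alcohol-fixed liver from equally fasted mice. I'd expect complementary patches.

If so, measure stop cassette excision by qPCR in purified hepatocytes. If it's incomplete, try AAV8-TBG-Cre. Complete excision suggests silencing, which calls for another founder, a Rosa26 knock-in or AAV delivery of the enzyme.

If expression is uniform, check localisation, isoform and any tag, since enzyme that works in homogenates may not reach glycogen in cells.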